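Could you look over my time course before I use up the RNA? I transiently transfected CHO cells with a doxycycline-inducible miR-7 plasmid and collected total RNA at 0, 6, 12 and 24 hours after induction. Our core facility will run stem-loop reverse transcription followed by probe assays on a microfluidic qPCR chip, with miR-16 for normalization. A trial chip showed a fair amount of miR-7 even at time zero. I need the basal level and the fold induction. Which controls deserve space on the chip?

The customary choice is a no-RT control for each sample, but it can stay blank while DNA contributes heavily. Stem-loop assays can detect the precursor sequence in carried-over plasmid, mostly in a way that requires reverse transcriptase. A chip uses the same chemistry. Your basal signal could therefore be partly plasmid, which would exaggerate leakiness and understate induction.

Give the space to paired aliquots from every time point. Incubate one, containing 5 µg RNA, with 4 units of RNase-free DNase I and 40 units of RNase inhibitor in 20 µL of 1× buffer at 37°C for an hour. Omit the DNase from its partner. Supplement both with EDTA to 5 mM, inactivate for 10 minutes at 75°C, cool, requantify and submit equal amounts.

Taking ΔCt as miR-7 minus miR-16, the overestimate at each time is about 2^(ΔCt digested − ΔCt mock). Susceptibility varies among assays, so also include digested and undigested pure plasmid. If digestion clears that control, use the digested series for both basal expression and induction.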